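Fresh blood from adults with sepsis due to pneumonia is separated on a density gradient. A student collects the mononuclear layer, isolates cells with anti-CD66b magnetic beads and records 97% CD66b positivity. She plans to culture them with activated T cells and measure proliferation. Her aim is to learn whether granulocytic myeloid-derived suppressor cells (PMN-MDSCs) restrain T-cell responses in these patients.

Question 1: What does her purity figure leave unknown?

It leaves the granulocyte content unknown. During sepsis, these beads can collect both CD66b-high CD14⁻CD15⁺ granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells. The latter resemble monocytic MDSCs when HLA-DR is low. A single positive gate adds the two together.

Question 2: Which measurement would resolve this?

She needs CD14 plotted against CD66b for each patient's starting PBMCs and final product. She should gate live singlets without trimming away monocytes, use fluorescence-minus-one controls to define positivity and count the two populations separately. CD11b, CD33, HLA-DR and CD15 complete the phenotype, although CD15 alone may distinguish them poorly. Evidence on typical proportions is too sparse to replace this check.

Question 3: If proliferation falls, can she credit PMN-MDSCs?

She cannot do so from a mixed product, because either subset might be responsible. She should sort CD66b-high CD14⁻ cells and test those directly. Until they are shown to suppress T cells, she should describe them only as having a PMN-MDSC phenotype.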